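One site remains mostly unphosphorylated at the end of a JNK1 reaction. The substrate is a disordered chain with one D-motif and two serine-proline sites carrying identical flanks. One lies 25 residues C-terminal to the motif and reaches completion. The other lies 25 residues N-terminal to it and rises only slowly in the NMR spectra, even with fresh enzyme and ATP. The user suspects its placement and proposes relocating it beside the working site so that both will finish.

Placement is the likely cause, and relocation is the right fix.

Blaming position can mislead when both sites lie roughly 13 to 43 residues downstream of the D-motif and differ in acceptor or flanks. In that setting, JNK1's preference for serine over threonine and for certain neighbours mostly sets the order, so moving a site achieves little. Here the acceptors and flanks are identical, which leaves no such difference to explain the gap. The slow site is upstream, an orientation that strongly suppresses phosphorylation, probably because the chain must double back into the active site.

Move that site, with its flanks, to a free position in the downstream range, such as 38 residues after the motif. Confirm the peak assignments with single alanine mutants, repeat the time course, and fit each site to p(t) = 1 − exp(−kt). Allow about 3/k_slow for 95% completion. Expect broadly similar rates.

These patterns come chiefly from one scaffold and have not held uniformly across labs. Run the original construct alongside to check that the move restores the reaction.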